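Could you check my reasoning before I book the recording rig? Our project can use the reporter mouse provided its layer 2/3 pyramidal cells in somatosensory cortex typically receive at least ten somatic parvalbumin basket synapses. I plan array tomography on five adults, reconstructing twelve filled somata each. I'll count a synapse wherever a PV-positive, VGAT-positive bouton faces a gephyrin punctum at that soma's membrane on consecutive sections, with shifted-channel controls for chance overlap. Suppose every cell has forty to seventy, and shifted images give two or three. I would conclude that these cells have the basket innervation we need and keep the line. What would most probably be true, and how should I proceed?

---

The decision rests on whether a typical cell has at least ten somatic PV basket synapses, so I need to ask whether anything could turn fewer than ten into forty to seventy.

Chance apposition in dense neuropil is the obvious candidate, but the shifted images give only two or three. Shifting may underestimate coincidences if labels concentrate around the soma, yet requiring PV, VGAT and gephyrin in the right arrangement on consecutive sections leaves little room for so large an error. Ultrathin sections and a filled cell also make it unlikely that most contacts belong to neighbouring structures.

Could the boutons come from another cell type? Chandelier cells can express PV, but they target the axon initial segment. PV-positive thalamic axons are excitatory and would fail the VGAT criterion. A PV-positive inhibitory terminal on a pyramidal soma in this region is therefore very likely to be a basket terminal.

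One bouton could face several gephyrin puncta and be counted more than once, but even halving the lowest count leaves twenty. Weak staining or incomplete reconstruction would lose synapses, which only makes the result conservative. Filling might favour certain cells, but sixty out of sixty across five animals, all far above threshold, makes an unrepresentative result improbable. Several dozen such contacts is also a biologically sensible number. Anatomy does not establish synaptic strength, but the stated requirement concerns number.

With those results, I would be confident that these cells really do receive several dozen somatic PV basket synapses and comfortably meet the criterion. Your reasoning holds, so run the tomography as planned and, if the counts come out that way, keep the line and book the rig.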